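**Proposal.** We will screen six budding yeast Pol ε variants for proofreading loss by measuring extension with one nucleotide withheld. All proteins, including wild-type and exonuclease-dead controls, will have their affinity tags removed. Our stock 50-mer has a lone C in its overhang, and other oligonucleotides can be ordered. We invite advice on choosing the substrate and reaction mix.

**Review.** Tag interference would be the usual objection, but the tags are coming off.

My concern is the temptation to let one mistake represent all mistakes. When a repair activity overlooks the mistake chosen, removing that activity changes nothing visible.

Your stock oligonucleotide would stake the screen on errors opposite C. Without dGTP, wild-type human Pol ε can pass C about as often as its exonuclease-dead form, chiefly by inserting A, which possibly evades editing. Reports conflict, and for yeast this is only a suspicion, but if it holds, defective variants could be indistinguishable from proficient ones.

Build a single-site template for each base, and compare the two controls on all four. Start with 200 µM of each remaining dNTP, matched polymerase activities and a several-hundredfold excess of DNA. Similar bypass at C, with a clear gap elsewhere, would confirm the problem. Screen the variants on whichever of A, G and T separate the controls.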